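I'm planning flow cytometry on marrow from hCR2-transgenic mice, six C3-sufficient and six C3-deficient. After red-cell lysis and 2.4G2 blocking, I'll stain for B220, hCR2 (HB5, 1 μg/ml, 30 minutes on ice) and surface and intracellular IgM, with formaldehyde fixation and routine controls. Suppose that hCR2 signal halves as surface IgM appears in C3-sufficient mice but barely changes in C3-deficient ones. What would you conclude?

The signal falls only when C3 is present, so I first wonder whether the receptor is really lost or just hidden by bound C3 fragments. For masking to explain it, those fragments would have to compete with your antibody. But iC3b and C3d bind the two outermost short consensus repeats of CR2, whereas HB5 recognizes repeats 3 and 4 and can bind occupied receptor. That would be a real worry with a ligand-blocking clone such as OKB7, but it is very unlikely to halve HB5 staining.

Fc binding is blocked, and both genotypes get the same lysis and fixation, so handling is a poor explanation too. Intracellular and surface IgM let you compare pre-B with immature B cells within each mouse, and the deficient animals show that maturation alone doesn't produce the drop. The staining won't distinguish internalization, shedding, reduced synthesis or loss of the brightest cells.

Assuming the pattern is consistent across mice, I'd conclude that surface hCR2 really falls by about half as developing B cells acquire surface IgM, and that this fall depends on C3.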